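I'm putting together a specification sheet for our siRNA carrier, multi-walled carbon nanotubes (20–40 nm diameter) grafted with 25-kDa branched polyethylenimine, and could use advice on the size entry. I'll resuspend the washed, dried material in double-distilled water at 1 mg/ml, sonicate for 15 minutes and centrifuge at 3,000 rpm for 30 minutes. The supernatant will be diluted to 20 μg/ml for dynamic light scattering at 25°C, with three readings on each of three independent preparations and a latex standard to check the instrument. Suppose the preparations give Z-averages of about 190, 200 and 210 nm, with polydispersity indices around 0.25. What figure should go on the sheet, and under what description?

The natural entry is 200 ± 10 nm, the mean and standard deviation of your three preparations. Because light scattering measures diffusion, this is the diameter of a sphere that would diffuse like your coated tubes, and it should not be labelled as their length or width.

Could the measuring concentration have skewed it? That would require crowding or clumping, or a signal so weak that stray aggregates took over. At 20 μg/ml, only 0.002% by weight, crowding is negligible, and the cationic polyethylenimine keeps the tubes apart in water. Nanotubes this size also scatter well, and the spin removes coarse bundles. Stray aggregates would typically give erratic sizes and high polydispersity, whereas your preparations agree within 5% of the mean at an index of 0.25.

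The figure stands, so I would write: “Apparent hydrodynamic diameter (Z-average, equivalent sphere, DLS): 200 ± 10 nm (mean ± SD, three preparations); PDI approximately 0.25. Measured on the supernatant after sonication and centrifugation, at 20 μg/ml in double-distilled water, 25°C, without siRNA.”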